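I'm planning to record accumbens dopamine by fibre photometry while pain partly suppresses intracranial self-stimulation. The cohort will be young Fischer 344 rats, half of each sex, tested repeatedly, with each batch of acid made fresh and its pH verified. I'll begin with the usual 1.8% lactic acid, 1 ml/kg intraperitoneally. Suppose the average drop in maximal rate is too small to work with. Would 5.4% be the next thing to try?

**Accepted answer:** A bad solution is most people's first suspect, but fresh, checked batches make that unlikely.

Notice that you'd be adjusting one setting from the average of a mixed population. A feeble mean can combine a subgroup that responds well with one that hardly responds, and turning up the stimulus then pushes the first too far. Your males could be diluting a perfectly good female effect, and escalation could leave the females with almost no presses to align recordings to.

Fischer males can need around 5.4% for the drop in maximal rate that females show at 1.8%, even when baselines agree. Give females 5.4% just once and responding can nearly vanish, remaining subnormal two weeks later, although few animals underlie that warning. The cause hasn't been identified, and results elsewhere go both ways, so see whether your rats follow the pattern.

Split the data by sex first. If females already show a partial drop, hold them at 1.8%, and step a few males up towards 5.4% until theirs is similar. Keep the analyses separate, and record again only after each rat has recovered its pre-acid baseline.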